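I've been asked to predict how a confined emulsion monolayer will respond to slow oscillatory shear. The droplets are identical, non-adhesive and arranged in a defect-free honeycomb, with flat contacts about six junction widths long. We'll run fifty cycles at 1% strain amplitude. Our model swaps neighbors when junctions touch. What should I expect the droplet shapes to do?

The model assumes smooth progress to a geometric endpoint, and slow driving alone can't guarantee that. In dense emulsions, contacts can collapse with about one junction width still flat, for unknown reasons, so the touching rule can predict yielding too late.

For that to matter, though, some contact has to get short. In a honeycomb, 1% strain changes edge lengths by a few percent at most, and there are no defects to supply unusually short edges. Mine will stay near six junction widths, so neither threshold comes into play.

I'll run the model as it stands. I expect elongation to follow the strain and reverse each cycle, with no neighbor exchanges.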